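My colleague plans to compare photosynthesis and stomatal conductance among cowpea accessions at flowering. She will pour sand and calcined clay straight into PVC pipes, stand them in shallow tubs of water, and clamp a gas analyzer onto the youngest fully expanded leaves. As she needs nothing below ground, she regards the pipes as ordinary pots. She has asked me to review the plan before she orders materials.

I would add polyethylene liners. Soybean grown this way is stunted and shallow-rooted in bare pipe, but matures healthily in lined pipe. The liner may keep something in the PVC from the roots, or it may alter moisture along the wall. Cowpea could suffer too, so she should omit liners only if lined and bare cowpeas clearly thrive equally to maturity in her setup. Turface leaves such soybeans spotted and often dead, so her clay also needs testing to maturity. She should order Safe-T-Sorb and fit open-bottomed liners before filling.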